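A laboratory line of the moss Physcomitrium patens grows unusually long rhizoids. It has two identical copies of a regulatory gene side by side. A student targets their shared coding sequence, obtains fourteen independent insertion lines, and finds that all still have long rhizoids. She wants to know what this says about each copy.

Identical tandem copies can yield knockouts at very different rates.

**Has she shown redundancy?** No. Every line might retain the copy responsible for long rhizoids.

**How can she check for skew in moss?** She should map each insertion by PCR, pairing a primer beyond it with an outside-flank or junction-spanning primer, and confirm that both repeats remain.

**What if one copy was never hit?** She should try position-specific targeting and compare each copy's upstream region in reporters against a promoterless control. Only disrupting that copy can prove it necessary.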